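A phage biologist would naturally assume that a shell protein is dispensable if losing it barely affects heat tolerance. Yet T4 phages lacking one such protein, Hoc, along with another, gp24, can lose infectivity during pumped filtration. Hoc possibly braces them against flow.

Likewise, improved enzyme-secreting variants of the fungus Trichoderma can resemble their parent when newly germinated, probably because their advantage counts only once secretion is heavy. In both cases, a test that asks little of a component understates its worth.

**Exercise.**

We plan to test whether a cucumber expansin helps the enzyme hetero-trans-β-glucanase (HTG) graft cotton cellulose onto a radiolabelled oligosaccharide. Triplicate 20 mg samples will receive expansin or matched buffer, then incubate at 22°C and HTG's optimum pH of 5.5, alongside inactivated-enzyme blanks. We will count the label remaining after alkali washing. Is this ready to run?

**Solution.** The helper is being judged in one favourable setting, where, like Hoc without flow, it may have nothing to contribute. HTG possibly loosens cellulose for itself at its optimum, so a useful expansin could be dismissed.

Enhancement by the bacterial expansin EXLX1 is indeed insignificant at pH 5.5, although strongest at 4.5 and moderate at 6–6.8. For cucumber expansin this is only a suspicion, so widen the plan to check it. Run triplicates with and without expansin at pH 4.5, 5.5, 6.0 and 6.8, and compare blank-corrected rates at each.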